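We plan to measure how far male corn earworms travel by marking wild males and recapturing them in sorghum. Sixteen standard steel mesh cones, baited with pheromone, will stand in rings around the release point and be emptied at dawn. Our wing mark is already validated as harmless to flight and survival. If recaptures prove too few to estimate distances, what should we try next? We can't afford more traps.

Suspicion would normally fall on the mark, but you've already established that it leaves the moths fit to fly.

I would turn to the fact that your stations advertise themselves almost entirely by smell. An odor can bring an animal into the neighborhood while vision helps it locate the source. If there's little to see, some animals that made the whole journey may never be counted, and adding more scent needn't recover them.

Steel mesh is dim against sorghum at night. Marked males could be reaching your rings without entering the cones, costing you data and tempting you to conclude that they had flown beyond the array.

So the next thing to try is white cheesecloth. Earworm males seem to use brightness against foliage in finding a trap, and wrapped cones catch more than bare ones. Brighter cloth also outperforms darker cloth, so a change in the odor plume can't be the whole explanation. Cover the outside of the cone and the collector with separate pieces, and leave the way in through the funnel open. Yellow will do if white is unavailable.

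The benefit may be only about 40 percent, though it's sometimes severalfold, and the reason for the spread is unknown. Measure it on unmarked wild males before spending marked ones. Arrange eight wrapped and bare pairs with the same lures, reverse positions each night, and examine both raw counts and shares of each pair's total. Widely separated traps may not show quite the same ratio. If wrapping wins, cover all sixteen with the same weave and number of layers, so that no ring is easier to see than another.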